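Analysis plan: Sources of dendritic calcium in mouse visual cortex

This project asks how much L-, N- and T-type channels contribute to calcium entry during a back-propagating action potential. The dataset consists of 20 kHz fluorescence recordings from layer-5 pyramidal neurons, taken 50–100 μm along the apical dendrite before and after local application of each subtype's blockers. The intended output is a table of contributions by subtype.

A reduction, calculated as 1 − drug/control, will count as a subtype's approximate share only if block is selective and the local spike is unchanged. ML218 with NNC 55-0396 can lower that spike, probably inflating the T-type estimate. N-type block can broaden it by removing BK potassium channel activation, so that calcium rises. Because evidence across laboratories is inconsistent, we will test for both effects.

1. Each treatment will be repeated during JPW1114 voltage imaging in 8–10 cells, matching location and delivery.

2. We will compare heights, align peaks and subtract control from drug traces. Differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak will be judged against prestimulus noise.

3. Early widening or increased calcium will trigger retesting after BK block with 1 μM iberiotoxin. We will compute 1 − (combined signal)/(iberiotoxin signal), which describes the broadened spike. A reversed sign will support coupling.

4. Where spikes shrink, we will mark the share unresolved and test an unrelated blocker.

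Treatments lacking voltage data will appear unranked, as drug-sensitive fractions that may include spike changes.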